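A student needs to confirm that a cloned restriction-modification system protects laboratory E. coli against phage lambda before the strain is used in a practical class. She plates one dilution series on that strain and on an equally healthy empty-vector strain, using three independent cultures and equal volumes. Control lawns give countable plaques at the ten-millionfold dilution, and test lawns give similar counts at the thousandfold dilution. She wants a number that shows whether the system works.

Divide the titer on the test lawn by the titer on the control lawn. This ratio, the efficiency of plating, follows from how plaques arise.

Suppose the stock holds N particles per milliliter, and a volume v is plated at dilution d. If each particle founds a visible plaque with probability p, the expected count is C = Nvdp. The apparent titer is C/(vd) = Np. Both lawns received the same stock, so N cancels:

Efficiency of plating = p(test) / p(control).

Progeny yield enters this expression only through p. When a defense lowers yield but still lets plaques form, p hardly moves, and the ratio can stay near one however often it is measured. Weak or negative plating results, and rankings of homologs, therefore call for measuring phage multiplication in liquid.

Here, however, similar counts required ten thousand times more phage on the test lawn. The ratio is about 10^-7 / 10^-3 = 10^-4, so plaque formation itself is plainly blocked. She should calculate the log ratio for each culture, report its mean and spread, and conclude that the system protects against lambda.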